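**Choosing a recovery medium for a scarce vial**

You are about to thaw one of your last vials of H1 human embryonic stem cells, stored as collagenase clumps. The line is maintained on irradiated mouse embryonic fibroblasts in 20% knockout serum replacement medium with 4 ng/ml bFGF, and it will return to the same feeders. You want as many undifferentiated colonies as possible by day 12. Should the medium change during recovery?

**Assessment.** Check the feeder type before altering any supplement. Added bFGF reduces colony formation when human pluripotent cells grown without it on human adipose mesenchymal feeders are frozen as single cells and thawed back onto those feeders. Such cultures are best banked with Accutase and recovered without bFGF.

Your cells grow on mouse fibroblasts. On that layer, bFGF limits differentiation, so withdrawing it would endanger the very colonies you want. The standard medium is the right one.

**Action.**

1. Plate the mouse feeders a day ahead so that they can attach and spread.
2. Thaw the vial quickly, dilute it gradually with medium, and spin gently to remove the cryoprotectant.
3. Resuspend lightly to keep the clumps intact, and plate in your normal medium.
4. Feed on your usual schedule, and count undifferentiated colonies by day 12, before they touch.
5. Confirm pluripotency markers and karyotype before replenishing the stock.

Keep bFGF at 4 ng/ml from plating onward.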